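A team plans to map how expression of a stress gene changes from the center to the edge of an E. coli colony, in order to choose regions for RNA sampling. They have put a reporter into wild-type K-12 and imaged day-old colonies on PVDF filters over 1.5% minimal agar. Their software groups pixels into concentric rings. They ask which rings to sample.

**1. Why might the rings mislead them?**

Despite the hard agar underneath, flagellated cells move on filters and form irregular colonies. One ring can therefore mix edge and interior, differently in every colony.

**2. What should they change?**

They should rebuild the reporter in a ΔfliC parent, which lacks flagella and grows symmetrically. Adhesin genes such as *flu* and *fimA* should remain untouched.

**3. When can they choose regions?**

They can choose once 24-hour colonies prove circular, with profiles consistent across directions and replicates. This check matters because evidence beyond one setup is lacking.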